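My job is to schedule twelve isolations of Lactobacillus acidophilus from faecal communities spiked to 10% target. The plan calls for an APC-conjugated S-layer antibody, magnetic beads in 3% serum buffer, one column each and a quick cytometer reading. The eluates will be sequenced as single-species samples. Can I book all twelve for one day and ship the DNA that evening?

What makes me pause is that "single-species" means only "retained together". A selection acts on the whole object, including whatever is stuck to it. People hunting antibodies to cell surfaces run into this: their cells come with secreted matrix, so they collect matrix binders and call them cell binders.

My equivalent of that matrix would be faecal bacteria adhering to the lactobacilli, apparently through surface proteins. A specific antibody won't exclude them, and column washes leave them on. The cytometer would score each mixed clump as one positive event, so I'd overestimate purity and pay to sequence twelve mixtures.

I need a release step in the timetable, between bead binding and the column: a wash with thorough removal of the serum, which inhibits trypsin, then about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. That can detach other species and leave the target fluorescent and magnetic. It rests on one strain and antibody, so I'll first book a split sample, with and without digestion, and allow several days for plating and sequencing. If recovery falls I'll shorten the digestion, and once purity and recovery both pass I'll book the twelve.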